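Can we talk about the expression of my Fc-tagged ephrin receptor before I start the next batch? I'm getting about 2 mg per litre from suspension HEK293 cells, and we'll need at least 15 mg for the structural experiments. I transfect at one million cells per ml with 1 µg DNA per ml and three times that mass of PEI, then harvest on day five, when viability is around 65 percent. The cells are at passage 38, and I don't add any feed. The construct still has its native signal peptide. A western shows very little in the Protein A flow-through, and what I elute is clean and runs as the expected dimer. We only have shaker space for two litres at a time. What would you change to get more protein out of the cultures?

I'd start with fresh cells and add a feed. Your purification looks fine, but passage 38 is getting old, and 65 percent viability suggests the cultures are running out of steam.

Thaw an early vial, give it three or four passages, and transfect at 2 million cells per ml and over 95 percent viability, keeping your DNA and PEI amounts. About 20 hours later, add 0.5 percent Tryptone N1 or a commercial feed, plus 3 mM valproate. Keep glucose around 3 to 4 g per litre and harvest on day six or seven, or sooner if viability falls towards 70 percent.

Try this first in 30 ml cultures, comparing no additions, feed alone, feed plus valproate, and both with a shift to 32°C on day one. Replacing 5 percent of the DNA with a GFP plasmid will show whether transfection is limiting. If it is, titrate fresh PEI from 2:1 to 4:1.

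Only change the signal peptide, to an Ig kappa leader for example, if yields stay low despite good transfection. Expi293 is the better upgrade if you can afford it, since higher density suits your limited shaker space, while a stable pool pays off for repeated preps.

At 5 mg per litre, two runs would give 20 mg, leaving a margin for gel filtration losses.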